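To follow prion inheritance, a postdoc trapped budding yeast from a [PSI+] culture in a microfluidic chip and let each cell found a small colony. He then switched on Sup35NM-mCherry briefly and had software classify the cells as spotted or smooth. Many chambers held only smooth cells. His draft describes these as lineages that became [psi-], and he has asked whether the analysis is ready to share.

The tag is mCherry, with which even established [PSI+] cells usually appear smooth. Soluble, fluorescent cleavage products are the probable reason, and neither a chip nor a classifier removes them. These lineages may never have lost the prion.

He should withhold the calls and rerun with Sup35NM-GFP or Sup35NM-TagRFP-T, loading known [PSI+] and [psi-][pin-] cells with the identical construct into neighbouring chambers. Smooth lineages support loss only when the same short pulse and software settings reveal existing foci in the positive chambers and leave the negative ones smooth.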